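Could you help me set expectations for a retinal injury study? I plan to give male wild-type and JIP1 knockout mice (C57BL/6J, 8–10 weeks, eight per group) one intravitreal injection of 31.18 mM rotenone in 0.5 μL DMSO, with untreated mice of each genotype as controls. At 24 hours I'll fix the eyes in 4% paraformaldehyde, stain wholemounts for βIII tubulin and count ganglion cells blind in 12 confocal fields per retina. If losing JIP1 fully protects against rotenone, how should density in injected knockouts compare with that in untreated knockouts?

Rotenone blocks mitochondrial complex I, and the resulting energy failure and oxidative stress kill ganglion cells. Your dose gives a nominal concentration of roughly 3 mM in about 5 μL of vitreous, a severe insult. Untreated controls receive no DMSO, so could the solvent itself lower your counts? It starts at roughly 10% of vitreous volume but diffuses away quickly, and 0.5 μL is an ordinary vehicle dose. A clean injection is unlikely to shift density much across 12 fields within 24 hours.

With full protection, injected knockouts should therefore have about the same density as untreated knockouts, within animal-to-animal scatter, while injected wild types should fall clearly below their own controls.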